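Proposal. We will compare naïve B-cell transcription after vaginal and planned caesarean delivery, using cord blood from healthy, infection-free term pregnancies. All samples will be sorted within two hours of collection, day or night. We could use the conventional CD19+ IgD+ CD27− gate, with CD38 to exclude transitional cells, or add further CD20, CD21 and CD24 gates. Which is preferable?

Review. Unscheduled births ordinarily raise concerns about processing delays, but your two-hour limit answers them.

A gate shared by two groups can still collect different blends of cells, creating a false expression difference. In adults, memory cells can enter this one to an extent that varies with disease. That is seen mainly with computational gating of sequencing data, and not by every laboratory, so adult comparisons warrant a check of receptor mutations.

The problem depends on there being a memory pool to draw from. Healthy newborns have had almost no opportunity to build one, and their cord blood is essentially without memory B cells, however they were delivered.

Take the conventional gate. The extra gates, themselves tested only computationally, would throw away wanted cells to exclude a population that your samples lack. Sort both groups with the same settings and proceed to library preparation as usual.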